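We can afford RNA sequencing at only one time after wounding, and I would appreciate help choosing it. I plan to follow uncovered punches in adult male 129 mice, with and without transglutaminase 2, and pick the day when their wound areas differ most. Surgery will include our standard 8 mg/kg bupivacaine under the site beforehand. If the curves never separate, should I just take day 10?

Change the injection before choosing a day. Local bupivacaine slows early closure in these mice and can conceal the very gap you want to sequence. Use sterile 0.9% saline for both pilot and sequencing cohorts, with general anaesthesia and uniform, vet-agreed analgesia. Measure daily, blind, relative to day 0.

Because labs report differing effects, also randomise pilot wild types to drug or saline. Expect an early lag with the drug, but keep saline regardless. Look for the genotype gap over days 0–5, and sequence on the day the saline curves separate most.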